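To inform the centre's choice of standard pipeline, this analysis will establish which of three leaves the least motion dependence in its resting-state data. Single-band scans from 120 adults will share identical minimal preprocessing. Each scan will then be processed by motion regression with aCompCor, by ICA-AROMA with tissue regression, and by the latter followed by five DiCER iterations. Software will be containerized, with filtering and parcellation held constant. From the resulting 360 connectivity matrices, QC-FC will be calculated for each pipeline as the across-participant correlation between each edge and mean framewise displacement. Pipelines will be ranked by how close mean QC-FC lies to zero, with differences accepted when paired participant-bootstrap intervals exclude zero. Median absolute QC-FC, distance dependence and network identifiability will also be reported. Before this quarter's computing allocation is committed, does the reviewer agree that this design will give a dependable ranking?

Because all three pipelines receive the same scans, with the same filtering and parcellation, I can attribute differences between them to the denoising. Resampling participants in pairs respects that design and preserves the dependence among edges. It does, however, treat each person's matrix as the one result that a pipeline would give. Motion regression with aCompCor is deterministic, but ICA-AROMA begins from a random initialization. Another start can change which components are removed, and with them the tissue signals and every DiCER regressor. A total of 360 matrices allows just one start per scan. A container or fixed seed can make that draw repeatable without making it typical.

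How much this matters cannot be worked out from the design. The little experimental evidence available indicates that, in single-band cohorts of about this size, mean QC-FC can differ by roughly 0.1 between runs, especially after DiCER. That is enough to reorder close competitors, though the spread varies between datasets.

I would therefore not approve the plan as written. The allocation should cover about ten differently seeded repetitions from ICA onward, with a check that the decompositions really differ, while aCompCor needs only one. Each repetition should yield its own signed mean and, because opposite signs cancel, its own median absolute QC-FC. I would apply the paired bootstrap to the run-averaged differences and call a winner dependable only if its lead also holds across the repetitions.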